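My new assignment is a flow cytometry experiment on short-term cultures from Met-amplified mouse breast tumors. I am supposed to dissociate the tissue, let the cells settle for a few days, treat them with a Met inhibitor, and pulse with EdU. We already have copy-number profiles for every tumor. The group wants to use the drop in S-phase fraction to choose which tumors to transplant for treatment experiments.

Supplying Met's ligand, HGF, from the moment of seeding is the essential step, and I will start at 250 ng/mL. Even amplified cells can sit idle on serum, EGF and insulin alone. If hardly any incorporate EdU, the inhibitor has little to reduce, and I could discard a responsive tumor. Each sample gets inhibitor and vehicle, both with and without HGF, and I will only score pairs whose vehicle cells are cycling. This requirement is thinly documented and not seen by every lab, so I will check whether HGF actually increases labeling.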